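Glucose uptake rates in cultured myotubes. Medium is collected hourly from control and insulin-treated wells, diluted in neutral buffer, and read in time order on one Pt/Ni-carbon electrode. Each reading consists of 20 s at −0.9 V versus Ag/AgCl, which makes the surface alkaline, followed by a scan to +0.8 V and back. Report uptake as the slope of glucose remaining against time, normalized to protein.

Signal loss on reuse would masquerade as uptake, so prevent it before fitting slopes.

1. After every scan, hold −0.2 V for 60 s, then change solutions. This probably releases gluconate from the nickel, which oxidizes the glucose.
2. Avoid positive cleaning holds. Platinum mainly supplies hydroxide here, and even 0 to +0.2 V worsens reuse.
3. Keep the hold despite the −0.9 V pulse, which alone does not prevent the decline.
4. Repeat your highest standard and check that raw currents stay steady, because these settings are only starting values.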